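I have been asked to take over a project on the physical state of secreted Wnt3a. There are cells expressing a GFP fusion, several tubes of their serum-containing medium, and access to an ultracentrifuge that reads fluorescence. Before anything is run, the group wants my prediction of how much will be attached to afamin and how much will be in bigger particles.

I cannot predict this until I know whether the serum was held at 56 °C, so I will check the bottle and the preparation log. Heating impairs formation of the afamin complex. If it was heated, I expect a weak 7 S peak and mainly large assemblies, and I will compare area fractions from fresh cultures given unheated, heated, or heated plus afamin serum from one lot. Even unheated serum should leave about half the signal in large forms. I should not write those off, since they seem active and Wnt-binding proteins can disperse them.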